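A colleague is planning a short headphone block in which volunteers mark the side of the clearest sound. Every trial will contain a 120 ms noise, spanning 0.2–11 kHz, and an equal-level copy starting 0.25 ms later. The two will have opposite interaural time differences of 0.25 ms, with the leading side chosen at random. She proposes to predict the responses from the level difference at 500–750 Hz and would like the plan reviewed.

These level differences arise because the copies interfere differently at each ear. With delays of about 0.5–8 ms, the favored ear alternates across frequency, so one band can indicate the lag while people mostly hear the lead.

Here, however, the delay always equals the interaural time difference. The copies coincide at the lag-side ear and arrive 0.5 ms apart at the other, so levels favor the lag across the spectrum. Her band shares that direction, and the lag is what listeners report. She should use the 500–750 Hz prediction as planned.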